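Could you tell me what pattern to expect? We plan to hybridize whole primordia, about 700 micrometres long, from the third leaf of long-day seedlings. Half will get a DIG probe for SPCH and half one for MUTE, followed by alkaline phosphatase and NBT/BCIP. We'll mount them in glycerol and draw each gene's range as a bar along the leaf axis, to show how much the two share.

Your bars will end wherever the colour gives out, which treats undetected as unexpressed. Any detector with a threshold can show a crowd clearly while overlooking individuals, so distributions tend to lose their sparse tails.

You will probably see strong SPCH colour at the base, with MUTE perhaps reaching further up. The SPCH bar may be too short, though, because colorimetric whole mounts can miss scattered expressing cells above that zone, probably for lack of sensitivity. Two genes that share much of the leaf could then appear to occupy successive bands. I can't tell you by how much, since the evidence is qualitative and the effect isn't seen in every species.

Draw the bars from tyramide-amplified fluorescence instead, even though each gene has its own samples. Detect the same DIG probes with peroxidase and Alexa Fluor 488 tyramide, titrating antibodies and reaction time so that sense controls stay blank. Give the primordia two days in 1% Calcofluor White in ClearSee, then image their full length by confocal microscopy. Plot every positive epidermal cell as a fraction of primordium length, and take each range from those points.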